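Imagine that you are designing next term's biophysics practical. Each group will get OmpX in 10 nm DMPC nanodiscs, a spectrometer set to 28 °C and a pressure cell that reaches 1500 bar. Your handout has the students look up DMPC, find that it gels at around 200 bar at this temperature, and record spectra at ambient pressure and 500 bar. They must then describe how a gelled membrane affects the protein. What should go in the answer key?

As the handout stands, the key would have to say that both spectra come from mostly fluid discs. Empty discs would be mostly gel at 500 bar, but putting OmpX in them delays gelation by about 600 bar. Your students need the boundary of the sample in front of them, so let's have them find it.

First, they estimate where to look. For these loaded discs, from 25 to 35 °C, the midpoint in bar is roughly 60 times the number of degrees above 25, plus 600. At 28 °C that comes to 780 bar, comfortably inside the cell's range.

Second, give them two samples, one loaded and one empty. At this temperature both start fluid. They raise the pressure 100 bar at a time, wait 15 minutes, and record a one-dimensional proton spectrum. That takes around four hours per sample, so share the work among groups.

Third, they plot the intensity of the lipid acyl-chain protons against pressure. What does gelation look like? It is a sigmoidal drop, and the inflection is the midpoint. Don't give credit for calling any downward slope a transition. If a group finds no inflection, ask what the signals did. If they stayed strong, the group repeats the series cooler. If they began weak, it repeats the series warmer.

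Fourth, they compare the curves. Where midpoints coincide, the empty-disc value will serve at that temperature. Where they separate, as you should expect here, the loaded curve decides the phase. Have the students shade the interval between the midpoints, because that is where the same pressure gives mostly gel in one tube and mostly fluid in the other.

Only now do they choose pressures for the protein. In your key, award the marks for one spectrum below and one above the drop in their own loaded sample, probably near 200 and 1300 bar.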